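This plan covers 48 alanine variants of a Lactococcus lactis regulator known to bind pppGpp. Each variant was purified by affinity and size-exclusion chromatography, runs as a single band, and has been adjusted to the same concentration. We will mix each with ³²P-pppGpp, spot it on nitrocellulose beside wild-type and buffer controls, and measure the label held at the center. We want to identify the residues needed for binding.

A second full screen with unlabeled GTP is useful when GTP-binding proteins in lysates capture the probe and obscure selective binders. These reactions each contain one purified protein, so that background is absent, and we will run the ordinary assay without competitor. We will spot replicates, calculate fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal, and compare each variant with wild type and buffer. Variants that retain less probe will receive a folding check and a full protein titration to estimate Kd.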